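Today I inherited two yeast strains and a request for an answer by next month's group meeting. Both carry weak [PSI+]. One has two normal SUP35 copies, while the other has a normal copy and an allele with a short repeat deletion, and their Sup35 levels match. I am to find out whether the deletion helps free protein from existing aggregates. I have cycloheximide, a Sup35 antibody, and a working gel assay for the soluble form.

Most people would block translation and look for soluble Sup35 to increase. However, these aggregates will keep absorbing monomer, so I expect the control to fall, and merely preventing that fall could signal release. I will measure after/before soluble ratios over about 100 minutes in five cultures per strain, splitting each with and without 3 mM guanidine hydrochloride. My benchmark is the wild-type ratio, not 1. I need statistical support that the deletion raises the ratio and that blocking Hsp104 with guanidine reinstates the fall, showing that the monomer remains capturable.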